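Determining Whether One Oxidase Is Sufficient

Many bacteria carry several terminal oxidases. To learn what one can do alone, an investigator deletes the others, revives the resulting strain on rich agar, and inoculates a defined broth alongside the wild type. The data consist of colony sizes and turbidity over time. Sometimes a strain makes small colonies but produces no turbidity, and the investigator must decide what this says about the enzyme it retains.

Try a solid version of the broth before declaring the enzyme insufficient or seeking suppressors. Direct inoculation changes nutrition and physical format together, and a capable strain may fail to start. Add about 1.5% agar to the complete broth recipe, passage mutant and wild type on it once, and compare equally dense broth inocula from the old and new plates. If only the new plates yield growing mutant cultures, suspect culture history. If neither does, a true defect is likelier. Evidence comes from a single mutant background, so always run this comparison.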